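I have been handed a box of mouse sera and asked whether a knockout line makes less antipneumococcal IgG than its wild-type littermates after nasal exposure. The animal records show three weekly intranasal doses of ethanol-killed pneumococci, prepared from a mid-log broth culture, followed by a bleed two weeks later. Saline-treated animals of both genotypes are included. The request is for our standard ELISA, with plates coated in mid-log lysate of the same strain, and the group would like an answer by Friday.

A rushed reading at one serum dilution could call the genotypes equal simply because both had saturated the assay. I need a titration before I compare anything.

I also want to be sure that the coating represents what these mice encountered. Broth lysate can mislead when antibodies come from live carriage, because pneumococci in the nose form biofilms and express a different mix of proteins. In that situation I would add lysate from a good biofilm former before believing a null result.

These animals, however, received killed mid-log cells. Dead bacteria cannot colonize or switch to biofilm growth, so the antigens delivered were those of a broth culture. Our standard lysate matches the exposure in both strain and growth state, and I will use it as requested.

1. I will harvest the strain at an optical density of 0.3–0.5 and pellet enough cells to supply every plate from one batch.
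2. I will lyse them at 37°C in Tris-buffered saline with 1% Triton X-100, supplemented with deoxycholate and SDS, until the suspension clears.
3. After measuring protein by BCA, I will coat at 2 µg/mL in PBS overnight at 4°C, making sure little detergent carries over.
4. I will wash and block the plates, then add duplicate serum dilutions spanning 1:1,000. Each plate will hold both genotypes, saline controls, blanks and a common positive pool.
5. I will wash, add enzyme-linked anti-mouse IgG, wash again and develop all plates for the same time.
6. I will subtract background, confirm that the saline sera are low, and compare genotypes at a shared unsaturated dilution, counting each mouse once.

My report will give the difference and its confidence interval. If the groups overlap, I will say that we detected no genotype effect on IgG to this killed preparation. I can start the culture tomorrow morning.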